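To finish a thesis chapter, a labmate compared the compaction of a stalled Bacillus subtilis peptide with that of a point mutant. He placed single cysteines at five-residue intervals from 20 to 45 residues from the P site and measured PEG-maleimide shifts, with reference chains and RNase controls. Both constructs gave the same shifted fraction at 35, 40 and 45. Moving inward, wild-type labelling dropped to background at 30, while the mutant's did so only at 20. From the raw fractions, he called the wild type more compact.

His reading is sound. Raw fractions mislead when constructs level off at different values outside the tunnel, because a low ceiling can then pass for burial. Here, positions 35 to 45 show that both share one plateau, so dividing by it would leave the comparison unchanged. The wild type's weaker labelling further in therefore reflects protection of more residues, which means greater compaction. He can keep the raw plot and write up his conclusion as it stands.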